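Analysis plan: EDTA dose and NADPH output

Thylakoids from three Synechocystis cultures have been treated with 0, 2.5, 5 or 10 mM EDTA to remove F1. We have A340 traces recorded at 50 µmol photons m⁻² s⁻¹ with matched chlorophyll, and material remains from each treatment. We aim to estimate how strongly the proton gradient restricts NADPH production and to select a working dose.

Both decisions will use rates measured after restoring phycobilisomes. EDTA removes these antennae alongside F1, which in weak light can flatten a potential doubling into a gain of about a third.

All samples, including controls, will receive purified phycobilisomes for 20 minutes in darkness, then be pelleted and reassayed. We will increase the addition until rates stop rising and select an EDTA dose that approaches reconstituted, unstripped membranes given 2 mM ADP and 5 µM FCCP. The minimum effective dose is uncertain, so every concentration will be retested.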